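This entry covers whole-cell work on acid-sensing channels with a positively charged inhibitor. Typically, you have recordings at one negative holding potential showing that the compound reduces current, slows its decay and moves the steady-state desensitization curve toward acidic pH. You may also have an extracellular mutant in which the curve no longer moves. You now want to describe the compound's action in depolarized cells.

1. Measure desensitization curves with and without drug at −70 and +50 mV, in matched solutions. Amiloride's shift on ASIC3 nearly vanishes at positive voltage, where block weakens, so extrapolating overestimates it about fivefold.
2. Sample every 0.05–0.1 pH units near the midpoint, because the remaining shift may be small. Compare control-minus-drug midpoints between voltages.
3. Test block and decay separately at both voltages, because slowing can persist when the shift fades.
4. Examine mutants without drug first, because losing an effect may reflect disrupted gating with binding intact.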